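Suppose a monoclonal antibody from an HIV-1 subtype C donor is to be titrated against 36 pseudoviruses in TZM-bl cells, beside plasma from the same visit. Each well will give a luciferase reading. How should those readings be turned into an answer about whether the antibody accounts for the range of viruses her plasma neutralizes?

A neutralization curve crosses only thresholds that lie below its ceiling. After subtracting cell-only background, percent inhibition is 100 × (1 − sample/virus-only signal). Describe its dependence on concentration c as I = Mc/(K + c), with ceiling M and midpoint K. Inhibition then reaches a threshold T at c = KT/(M − T), which requires M > T.

With M below 50, no dose yields an IC50. An HIV-1 antibody can have such ceilings on most plasma-sensitive viruses, for reasons nobody has established, and so look narrow despite acting on them.

Setting T = 20 gives the absolute IC20, 20K/(M − 20). This means 20% inhibition. Taking 20% of M instead would assign a potency even to a negligible response.

When ceilings are low, score all 36 viruses this way, and also report M, IC50 and IC80. Because background is now closer, distrust calls where an irrelevant antibody reaches 20%, and require weak neutralizers to remain narrow.

Sensitive viruses need less antibody and tolerate more plasma dilution, so tracking implies a strongly negative Spearman correlation between IC20 and ID50. If you find that, and the calls overlap those of plasma (ID50 beyond 1:100), retain the candidate while mapping other specificities.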